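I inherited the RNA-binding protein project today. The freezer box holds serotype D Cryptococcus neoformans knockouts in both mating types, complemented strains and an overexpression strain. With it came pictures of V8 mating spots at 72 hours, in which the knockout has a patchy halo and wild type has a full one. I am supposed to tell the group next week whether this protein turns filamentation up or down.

Above all, I need to see which cross starts first among well-separated cells. A knockout freed from repression can have filaments by about 8 hours and still show the poorer halo later, so these pictures could send me the wrong way.

I'll pilot dilutions tomorrow, looking for isolated interior cells with wild type still able to filament. Then I'll match counts, combine partners one to one, and tip each suspension along a slide bearing a thin V8 layer. Everything stays damp at 26°C in the same light, including regular spots and each parent alone, since a derepressed parent might filament unaided.

Starting at eight lets me look by five, when wild type should show almost nothing. I'll image again around 18 and 44 hours at 200×, scoring interior filaments per microcolony and logging edges separately.

If the knockout leads in both timing and number, I'll say "down." If it lags in both, I'll say "up." Other groups' results are mixed and my strains may differ, so I'll check that the overexpressor shifts oppositely and early pheromone transcripts agree.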